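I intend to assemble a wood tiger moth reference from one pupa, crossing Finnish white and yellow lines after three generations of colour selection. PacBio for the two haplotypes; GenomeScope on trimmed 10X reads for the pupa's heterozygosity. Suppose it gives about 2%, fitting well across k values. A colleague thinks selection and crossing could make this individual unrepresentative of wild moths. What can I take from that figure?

Let's draw the pupa's two chromosome sets, one from the white line and one from the yellow. GenomeScope estimates how different they are from the k-mers at half coverage versus full coverage. What separates that pair from the pair in a wild moth?

First, we have three generations of selection. Small lines lose variation, but that mainly makes chromosomes within a line alike, and we are comparing across lines. If the lines had separate founders from the same Finnish population, each still contributes what is essentially a wild chromosome set, so drift leaves the expected difference about unchanged. Shared founders could lower it, although even parents as close as full siblings would cost only about a quarter on average. Inflation needs lines that were already divergent. Three generations create negligible new variation, and colour selection should mainly affect the colour locus and linked sequence. With two Finnish lines of interbreeding morphs, a large genome-wide bias is unlikely.

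Second, we should ask whether everything at half coverage is allelic variation. In a female, Z and W sequence also lands there, and a good fit across k values would not expose it. But at 2% heterozygosity, about a third of 21-mers already overlap a difference. Sex chromosomes making up a few percent of the genome would add roughly a tenth or two of a percentage point. Indels also contribute, so we shouldn't equate this figure with a filtered SNP estimate from mapped wild samples.

We can therefore take about 2% as this pupa's k-mer heterozygosity, roughly one difference per 50 bases, which is high and favourable for separating the haplotypes. It is also a reasonable rough guide to diversity in the Finnish source stock, and the breeding scheme is unlikely to have created it. A formal population estimate would still need wild individuals analysed the same way.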